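Human plasma in a culture flask helps malaria parasites tolerate fosmidomycin. The drug blocks their production of essential lipids called isoprenoids, but they collect a substitute from the medium. Strip the lipids from the plasma, and the same drug works at a lower dose.

A drug that uses two cellular enzymes to dispose of a protein can mislead too. A version that engages only one may perform just as well, probably by reaching higher levels inside cells. Yet the supposedly unneeded enzyme may still do much of the original drug's work. In each case, an open path appears to disguise the importance of a closed one.

Worked case

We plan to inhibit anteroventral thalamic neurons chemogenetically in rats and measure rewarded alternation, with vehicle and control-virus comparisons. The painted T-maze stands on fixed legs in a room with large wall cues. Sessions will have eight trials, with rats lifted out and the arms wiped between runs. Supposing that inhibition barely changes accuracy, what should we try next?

Again, the intervention narrows one path while the measurement pools them all, so whatever remains can make up the shortfall. The thalamic circuit resembles the parasite's own synthesis, and the arms' distinguishing marks are probably its plasma. Wiping depletes only odor, leaving sight and touch. Calling the circuit irrelevant would be premature.

The next step is to rotate the maze between sample and choice, and it belongs in the schedule before any disappointment. Obtain a symmetrical cross maze and block one arm, since turning a rigid T would move the start. Rotate by 90° or 180° either way, balancing angle, direction and sample side, with no more than two consecutive repeats. Always start from room south and reward the room location opposite the sample. Provide at least four drug-free rotation sessions, and confirm that controls stay well above chance. Then test both versions under ligand and vehicle, with equal delays and handling.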